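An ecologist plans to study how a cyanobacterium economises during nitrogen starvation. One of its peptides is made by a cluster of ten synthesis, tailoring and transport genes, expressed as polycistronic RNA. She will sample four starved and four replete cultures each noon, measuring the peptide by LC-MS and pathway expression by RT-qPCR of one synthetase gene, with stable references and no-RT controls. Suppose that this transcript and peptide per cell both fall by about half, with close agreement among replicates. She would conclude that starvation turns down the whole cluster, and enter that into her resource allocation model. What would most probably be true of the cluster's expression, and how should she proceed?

The model needs the cell's investment in ten genes, while the measurements give the abundance of one short stretch of RNA and one product pool. Stable references and no-RT controls make normalisation error and DNA contamination unlikely, and close replication argues against chance. The decline in that synthetase transcript is therefore credible. Sampling at noon matches the treatments for time of day, although it does not establish a daily average.

Extending the result to nine other genes assumes that sharing a transcript makes them change together. In cyanobacteria that is unsafe, because internal transcription start sites and antisense RNAs are common, and long messages can be terminated early or processed into pieces with different lifetimes. Nitrogen starvation changes both sigma factor use and the activity of regulators such as NtcA. Tailoring or transport genes could therefore hold steady or rise while a synthetase falls, and every replicate would reproduce the same incomplete picture.

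The halved peptide appears to offer independent support, but it cannot distinguish these possibilities. Reducing one limiting enzyme could lower output with the rest of the cluster unchanged. So could a shortage of amino acid precursors, while increased export could lower the amount retained in cells. Agreement between the two measurements thus says little about the unmeasured genes.

The more probable situation is an uneven response, with some genes reduced and others maintained or possibly increased. Confidence in that expectation is moderate, since uniform repression remains possible and the exceptions cannot be named from the information given. Before entering a cluster-wide reduction, she should run RT-qPCR for all ten genes on the same RNA, using random-primed cDNA and efficiency-checked primers. A single factor is justified only if they fall together. Otherwise the model should treat the genes separately, and until then her finding is that one synthetase transcript and the peptide per cell are halved at noon.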